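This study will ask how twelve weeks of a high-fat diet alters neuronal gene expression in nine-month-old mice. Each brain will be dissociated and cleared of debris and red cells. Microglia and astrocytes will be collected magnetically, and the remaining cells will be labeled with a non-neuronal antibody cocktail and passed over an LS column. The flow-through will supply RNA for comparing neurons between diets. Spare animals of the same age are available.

Unlabeled endothelial cells and oligodendrocytes could enter the flow-through and imitate a diet effect. Because purity is inconsistent across laboratories, we will first assay Cldn5, Pecam1 and Olig2 against Map2 in spare animals. If endothelium persists, 10 µL of CD31 MicroBeads will accompany the anti-biotin beads. If oligodendrocytes persist, we will try anti-O4 depletion before the cocktail. Support for these additions is limited, so either will be verified on a split suspension. We will also measure cell and RNA yields, and all compared samples will receive the same low-input preparation if RNA falls below about 100 ng.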